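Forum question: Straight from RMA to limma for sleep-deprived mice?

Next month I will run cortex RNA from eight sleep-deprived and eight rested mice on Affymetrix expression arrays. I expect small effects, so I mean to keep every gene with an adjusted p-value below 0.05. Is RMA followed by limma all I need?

Best answer: RMA values can retain an intensity-dependent skew, and removing it sometimes eliminates most of a list like yours. Plot log2 differences against average intensity, between groups and for each array against a trimmed-mean reference. To straighten bends, fit each array's lowess curve on the same 5,000 or so rank-stable probe sets, then subtract it from all that array's values.

I would regard disappearing hits as probably false, but qPCR with external standards reproducing their changes would persuade me otherwise. Give limma corrected values if the plots curve, and the originals if they don't.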